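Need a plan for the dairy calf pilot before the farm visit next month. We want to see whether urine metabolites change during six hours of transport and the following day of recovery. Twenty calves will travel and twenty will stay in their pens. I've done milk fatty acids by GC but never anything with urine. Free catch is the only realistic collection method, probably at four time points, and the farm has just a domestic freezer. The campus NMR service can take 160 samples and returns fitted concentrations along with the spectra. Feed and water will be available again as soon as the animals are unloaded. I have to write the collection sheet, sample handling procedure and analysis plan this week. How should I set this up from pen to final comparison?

I'd sample both groups before loading, at unloading, and 6 and 24 hours after unloading, matching clock times. That uses all 160 slots, so ask whether QCs count. If they do, collect everything but run 19 calves per group, leaving room for six pooled QCs and two collection blanks. Randomize within sex, age and pen. Withholding feed and water from controls for the same six hours, if your ethics approval allows, separates transport from fasting. Otherwise, you are measuring their combined effect.

Give the sheet one row per attempt, with calf ID, group, pen, planned and actual time, last feed and drink, volume, contamination and freezing time. Record weight, illness, treatments and weather too. Rehearse beforehand, bring several helpers and allow an hour per collection. Calves often urinate just after standing, and gentle rubbing below the vulva or around the prepuce helps. Take baseline the previous morning if loading will be rushed.

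Catch 10 to 20 mL midstream in a clean cup, rejecting anything with feces, and put it on ice. Within two hours, spin at about 2,000 g for ten minutes and freeze three 1 mL aliquots in prelabeled tubes. Without a centrifuge, freeze promptly and spin after thawing, treating all samples alike. The domestic freezer is fine for a few days at about −20 °C. Transfer on dry ice to −80 °C, and keep alcohol sprays away from samples. Have the service randomize run order and supply quantification limits, and measure osmolality on a spare aliquot.

Transport will concentrate the urine and drinking afterward may dilute it, so screen the raw concentrations first. Inspect fits in the most dilute spectra, compare metabolites only where they are quantifiable in both groups, and treat nondetects as censored. Plot each against osmolality on log axes within group and time, expecting a slope near one. Examine any that stay flat unnormalized, since any dilution correction could give them a false transport effect.

For the rest, apply probabilistic quotient normalization and log transform, checking against osmolality and creatinine. Fit each metabolite with group, time and their interaction, plus a random calf effect, which accommodates missed catches. Make the primary comparison the difference between groups in change from baseline to unloading, with the later times describing recovery. Report fold changes, confidence intervals and false discovery rates, noting that one truckload represents only one journey.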